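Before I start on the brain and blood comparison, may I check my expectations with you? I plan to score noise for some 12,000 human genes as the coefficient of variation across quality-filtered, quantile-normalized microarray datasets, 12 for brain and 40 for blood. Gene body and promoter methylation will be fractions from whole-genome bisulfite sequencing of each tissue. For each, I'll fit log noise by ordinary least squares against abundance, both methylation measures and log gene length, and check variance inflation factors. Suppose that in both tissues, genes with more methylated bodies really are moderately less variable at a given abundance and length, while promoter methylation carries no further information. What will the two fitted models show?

Least squares gives extreme observations extra weight, so a few unusually variable genes could in principle distort the methylation slopes. Here, taking logs compresses the long upper tail of the CVs, and methylation fractions are bounded between zero and one, which limits their leverage. Among 12,000 genes, a handful would need enormous residuals to erase or manufacture a moderate association. That is unlikely after quality filtering and normalization.

Correlation among the predictors is another consideration. Gene body methylation tends to track abundance and length, and promoter methylation tends to mark weakly expressed genes. Severe collinearity would make their separate slopes imprecise, but even a variance inflation factor of 4 only doubles a standard error, which is tolerable with this many genes. If noise bends sharply with abundance, a straight-line adjustment could leave a small remainder for either methylation term to absorb. A residual plot would show this, and it is unlikely to reverse a moderate gene body effect.

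The brain CVs also rest on fewer datasets, giving a rough sampling error of 20% per gene, compared with 11% in blood. Because that error lies in the response variable, it lowers the explained variance and widens the intervals without systematically pulling the slopes towards zero.

Both models should therefore show a negative, clearly significant coefficient for gene body methylation and a promoter coefficient close to zero, with an interval that usually includes zero. Abundance will probably be the strongest predictor, also with a negative sign, while the assumptions leave the length coefficient open. Variance inflation factors should be modest, and the brain estimates will probably be somewhat less precise. Promoter methylation may still correlate with noise when examined alone, through its link with abundance, but it should add essentially nothing to either full model.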